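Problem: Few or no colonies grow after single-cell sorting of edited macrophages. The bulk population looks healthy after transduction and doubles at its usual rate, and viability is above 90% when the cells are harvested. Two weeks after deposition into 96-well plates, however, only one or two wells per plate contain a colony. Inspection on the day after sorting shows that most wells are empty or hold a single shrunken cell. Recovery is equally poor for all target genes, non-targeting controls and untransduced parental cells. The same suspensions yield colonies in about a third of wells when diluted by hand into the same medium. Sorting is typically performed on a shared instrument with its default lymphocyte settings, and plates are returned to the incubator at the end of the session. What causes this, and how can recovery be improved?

The sort itself is the likely cause, since the same cells clone well by hand and unedited controls fail equally. Lymphocyte settings typically use a 70 µm nozzle at about 70 psi, which can fatally damage large macrophages. Switch to a 100 µm nozzle at about 20 psi, or 130 µm at 10 to 12 psi, with a low flow rate and single-cell mode. Use a viability dye and redraw the scatter gates, because a lymphocyte gate can select debris and dying macrophages.

Empty wells may also mean that droplets are missing the medium and drying on the wall. Have the operator verify drop delay and check alignment by sorting onto a plate lid, including the corner positions. Prefill wells with 150 to 200 µl of medium and spin the plates at 100 to 200 × g for one minute afterward.

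Waiting on the bench adds further stress, as bicarbonate medium turns alkaline in air. Add 10 to 25 mM HEPES and return each plate to the incubator as soon as it is finished. Harvest the cells just before sorting.

To separate these causes in one session, sort parental cells with the default and gentle settings, incubating one plate from each immediately and leaving another out for the usual time. Include a few 100-cell wells and a hand-diluted plate, and inspect after an hour and again the next morning. Cells missing from the outset indicate a deposition problem, cells that arrive and then shrink indicate sorting damage, and losses confined to the delayed plates implicate the wait. Recovery approaching that of hand dilution is a reasonable target.

If the settings cannot be changed, use limiting dilution at 0.5 cells per well, which already works for these cells. Mark wells containing a single cell on the first day, and subclone any line with a mixed genotype.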